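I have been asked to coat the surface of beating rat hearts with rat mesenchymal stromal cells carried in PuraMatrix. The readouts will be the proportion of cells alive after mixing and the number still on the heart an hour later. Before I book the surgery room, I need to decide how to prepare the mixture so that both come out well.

My instinct is to neutralize this acidic peptide first, but NaOH treatment increases death of rat fetal membrane stromal cells within ten minutes. Neutral gel that has been sonicated and centrifuged spares cells, yet nearly all of it leaves a beating heart within an hour. The acidic mixture stays put, and cells tolerate it for an hour as well as they do saline. So I will leave out the base, combine peptide in sucrose with an equal volume of cells in Hanks' balanced salt solution to reach 0.8–1.0% peptide, and apply it straight away.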